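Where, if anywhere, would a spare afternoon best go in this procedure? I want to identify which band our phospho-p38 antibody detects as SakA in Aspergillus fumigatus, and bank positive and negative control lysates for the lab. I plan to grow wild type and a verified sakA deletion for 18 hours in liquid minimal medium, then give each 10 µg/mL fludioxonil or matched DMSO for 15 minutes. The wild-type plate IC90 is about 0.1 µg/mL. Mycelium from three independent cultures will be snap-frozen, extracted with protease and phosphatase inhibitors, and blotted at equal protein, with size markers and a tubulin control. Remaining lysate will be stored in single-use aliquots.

The dose catches the eye first, since 10 µg/mL is a hundred times your plate IC90. But that figure describes growth inhibition over days, whereas you want a strong signal from established mycelium within minutes. Fludioxonil acts by driving the pathway that ends in SakA phosphorylation, so a generous dose suits a positive control. Fifteen minutes should capture the response before swelling and lysis compromise the material. A titration or time course might improve the yield of signal, but you don't need the maximum to identify a band.

The more interesting question is what else the antibody sees. MpkC is a close relative of similar size with the same TGY activation motif, so markers alone could not settle the assignment. Your verified deletion, treated in parallel, supplies the evidence: a band of roughly 42 kDa that strengthens with drug in wild type and disappears in the mutant can reasonably be assigned to SakA. Some MpkC signal could depend on SakA and lie underneath, but that would matter mainly for apportioning signal between the two kinases, and would not spoil these lysates as controls. Any band remaining in the deletion is useful information about cross-reactivity.

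Harvesting can itself activate a stress kinase and raise the DMSO signal. However, both treatments get the same handling, snap-freezing limits the exposure, and your true negative is the deletion, which cannot make phospho-SakA however it is handled. Loss of phosphate during extraction is covered by the inhibitors, and freeze-thaw damage by the single-use aliquots. Equal protein and tubulin will distinguish a missing band from a poor extract, while three independent cultures will show whether the pattern repeats. A total SakA antibody would help you quantify phosphorylation per molecule, which is beyond what you are asking.

Any preliminary test would essentially be this same blot with fewer controls, so I would spend the afternoon on something else. Run the procedure as written, and bank treated wild type as the positive and treated deletion as the negative.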